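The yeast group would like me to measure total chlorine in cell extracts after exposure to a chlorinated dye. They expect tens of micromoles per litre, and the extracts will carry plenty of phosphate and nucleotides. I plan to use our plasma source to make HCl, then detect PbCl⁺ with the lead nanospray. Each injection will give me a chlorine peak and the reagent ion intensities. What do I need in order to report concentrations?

All that phosphorus makes me wary of using the reagent ions as a correction factor. With chloramphenicol in glyphosate near 500 µmol/L phosphorus, their apex dip is about three times the loss in PbCl⁺ area, so scaling overshoots. That isn't established for yeast extract, but it is something to check for here. I'll treat a dip as a warning that matrix is arriving, and let chlorine tell me the size of the loss.

I need four kinds of injection: extract, extract plus 20 µmol/L chlorine, solvent, and solvent plus the same addition. I'll subtract unspiked from spiked area in each pair, which matters because cells bring their own chlorine. Then I'll divide the extract's increase by the solvent's increase.

This costs extra injections, and it hasn't been demonstrated to beat scaling for accuracy. It does measure the response I actually use. If the ratio is within my tolerance of one, I'll keep solvent calibration. Otherwise I'll quantify by standard addition, subtracting the extraction reagent blank in either case.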